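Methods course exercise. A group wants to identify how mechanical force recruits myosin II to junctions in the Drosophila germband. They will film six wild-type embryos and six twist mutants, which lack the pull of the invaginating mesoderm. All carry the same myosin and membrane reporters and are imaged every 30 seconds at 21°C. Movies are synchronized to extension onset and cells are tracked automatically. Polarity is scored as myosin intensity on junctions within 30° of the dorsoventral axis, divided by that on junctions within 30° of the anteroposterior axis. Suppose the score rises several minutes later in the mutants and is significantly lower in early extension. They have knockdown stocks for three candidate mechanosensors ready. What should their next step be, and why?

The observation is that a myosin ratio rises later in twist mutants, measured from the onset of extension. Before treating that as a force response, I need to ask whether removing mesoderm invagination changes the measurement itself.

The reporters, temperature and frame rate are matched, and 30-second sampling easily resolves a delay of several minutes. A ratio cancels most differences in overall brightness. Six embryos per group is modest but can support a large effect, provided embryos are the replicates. The angular bins need more thought, because the missing force also shapes the cells. I can imagine two cells with identical myosin on corresponding junctions, one with its bright sides facing squarely along the embryo and the other tilted. The tilted cell scores lower, and near 45° it would look almost unpolarized. By drawing bright junctions toward the dorsoventral axis, the mesoderm could raise the wild-type score early on without recruiting anything. A mechanosensor screen would then have no recruitment defect to explain.

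I cannot tell from the ratio whether this happened. Force-dependent recruitment remains possible, and the evidence for it here is disputed, so the group must test the distinction directly.

They should hold the knockdowns and extract two quantities from every tracked cell. One is the strength of its two-sided myosin enrichment, regardless of direction, and the other is the angle of that enrichment. They should compare strength and its rate of change between genotypes, using embryos as replicates and reporting confidence intervals, since six per group could hide a small effect. Matching strengths with different angles would point to rotation, while a lag in strength would justify pursuing recruitment. I am confident this is the right next step.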